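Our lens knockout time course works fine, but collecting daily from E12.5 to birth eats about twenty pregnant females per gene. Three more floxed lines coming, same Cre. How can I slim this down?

Drop the daily series and work backward from birth. Screen each line at P0, which costs no dams, then collect E12.5 and E15.5 only where there is a phenotype. At two or three litters per stage, that is four to six females per gene, plus a few to pin down onset.

- Cross Cre-positive flox/flox males to flox/flox females, if they are healthy and fertile, so half the embryos are mutants and the rest are controls.
- Aim for three or four mutants per stage from at least two litters, counting each embryo as one replicate.
- Section one eye and use the other for RNA or protein. Spare slides can cover proliferation, cell death and differentiation markers.
- Weigh females at the plug and again ten days later. A gain of about 2 g or more is a good sign of pregnancy and avoids wasting empty females.
- Run one Cre-only comparison for all three lines if they share a background, since some drivers, notably Le-Cre, can cause eye defects themselves.

If E12.5 is already abnormal, go back to E10.5 or E11.5, provided your Cre is active by then. If P0 looks normal, confirm deletion and check for cataract at weaning and in adults. I would keep daily sampling only for a window where you need to establish which defect comes first.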